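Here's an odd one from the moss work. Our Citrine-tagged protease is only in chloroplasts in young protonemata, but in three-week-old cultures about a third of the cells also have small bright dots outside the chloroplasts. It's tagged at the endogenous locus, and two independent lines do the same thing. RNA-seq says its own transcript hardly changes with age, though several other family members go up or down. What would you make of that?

My best bet is that the dots are chloroplast material being sent for degradation. Three-week-old cultures are often short of nutrients, and stromal proteins can leave plastids in small autophagic bodies that lack chlorophyll, like Rubisco-containing bodies. That needs no change in transcription. Two endogenous lines make an insertion artifact unlikely, though they would share any artifact of the tag.

First, image equally old untagged moss at the same settings, ideally with a spectral scan, because aging cells accumulate autofluorescent material. If the dots really are Citrine, take z-stacks and a short movie to see whether they are attached to chloroplasts by stromules or are small plastids with little chlorophyll. Note the cell type too, since older cultures contain more caulonemata.

The quickest biological test is to give young cultures one or two days of darkness without sugar, or nitrogen starvation, and move old tissue to fresh medium. Dots that appear with starvation and fade with feeding favor turnover. Try about 1 µM concanamycin A overnight against a DMSO control, since Citrine is quenched in acidic vacuoles and autophagic bodies should then accumulate visibly. Colocalization with red-tagged ATG8 and loss of the dots in an atg5 or atg7 knockout would make the case. An unrelated stromal reporter would tell you whether this is bulk turnover or selective for your protease.

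Run an anti-GFP blot of young and old tissue as well. Free Citrine at about 27 kDa would fit degradation and mean the dots may not contain intact protease, while a larger precursor would suggest failed import and cytosolic aggregation.

True second targeting is less likely, but alternative starts or splicing could produce it without changing total transcript levels. Check the 5′ read coverage you already have, and try mitochondrial and peroxisomal markers if the dots ignore starvation. The changes in other family members may just reflect aging, but if the dots match one of those markers, look for a more abundant paralog in that organelle whose expression falls with age. A scarce protein can sometimes become visible in a second compartment when such a paralog is lost, with no rise in its own transcript. Whether that happens in moss is uncertain, so test it by knocking out the candidate in your tagged line and looking for dots in young protonemata, alongside the parent line at the same settings.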